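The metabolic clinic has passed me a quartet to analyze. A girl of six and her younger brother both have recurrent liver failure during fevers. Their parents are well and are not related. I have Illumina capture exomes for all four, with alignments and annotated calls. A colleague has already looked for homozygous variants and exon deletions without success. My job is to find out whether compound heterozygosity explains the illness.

What should decide whether a gene gets onto my list? Our usual script wants a paternal-only hit and a maternal-only hit. But a carrier parent can be typed as reference, especially next to a run of identical bases, and I would never see what I had lost.

So the children will decide. I want every gene, known to hepatology or not, in which they share at least two rare heterozygous coding or splice-region changes. Then I'll add a column for parental origin and use it to sort, with clear trans pairs first.

I must resist deleting rows where neither parent is called. The same new mutation arising twice is implausible, which leaves a calling failure, mosaicism or an artifact. I'll load the four BAMs and some unrelated exomes, disregard the quality scores, and compare allele counts, depth, strands and local indels. Only read evidence can disqualify a pair on inheritance. Survivors go for family Sanger testing, plus RNA work if splicing is implicated.

I don't know whether joint calling would prevent such losses, so I'll also review each gene the old script drops.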